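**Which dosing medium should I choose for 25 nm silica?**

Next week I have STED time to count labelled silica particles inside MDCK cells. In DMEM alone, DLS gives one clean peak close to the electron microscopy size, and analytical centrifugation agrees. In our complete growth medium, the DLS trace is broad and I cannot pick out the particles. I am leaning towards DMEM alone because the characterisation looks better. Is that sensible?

Use the complete medium, with 10% fetal bovine serum, and let images of exposed cells tell you whether the particles are dispersed. Serum proteins mask 25 nm silica in DLS, so the broad trace does not establish that anything is wrong.

The clean trace is no guarantee either. Silica that stays separate in DMEM alone can still collect into micrometre-wide clusters on cell surfaces. At excitation strong enough to reveal single particles, those clusters saturate the STED detectors, and segmentation cannot divide them. You could finish the session with nothing countable.

Make a fresh dilution near 9 × 10¹⁰ particles/mL, roughly 1.2 µg/mL. Incubate for five hours at 37 °C, rinse twice and fix. This starting point is not established across cell lines, so look at a spare coverslip before your session. You want isolated spots and no large clusters. Go lower in dose if clusters appear.

Report your result as intracellular objects after exposure in serum, because one resolved spot can contain several particles this small.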